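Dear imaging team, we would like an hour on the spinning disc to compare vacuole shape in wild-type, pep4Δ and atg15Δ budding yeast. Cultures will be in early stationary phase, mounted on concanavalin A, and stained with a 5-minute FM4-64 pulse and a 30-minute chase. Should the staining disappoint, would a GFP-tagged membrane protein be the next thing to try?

Before replacing the label, consider that you would be judging old cells once, after an interval that suits young ones. A process that is merely unhurried gives the same blank as a broken one. Frog eggs expressing the channel polycystin-2 show no current after the customary few days, tempting people to substitute an overactive mutant, yet the normal channel gives currents after a week.

You could similarly abandon a usable dye while it is still on its way. Your substitute could also mislead, since many vacuolar membrane proteins enter the lumen at this stage.

Thirty minutes is a log-phase chase. In early stationary phase, budget about 3 hours for wild type, and expect both mutants to be slower, with many cells still showing surface signal and puncta. Please book a pilot covering 3, 4 and 5 hours, chasing at 30 °C in spent medium. We'll look for the earliest dependable rims in each strain. Where none of those times works, we'll use transmitted light and record the incompletely labelled fraction.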